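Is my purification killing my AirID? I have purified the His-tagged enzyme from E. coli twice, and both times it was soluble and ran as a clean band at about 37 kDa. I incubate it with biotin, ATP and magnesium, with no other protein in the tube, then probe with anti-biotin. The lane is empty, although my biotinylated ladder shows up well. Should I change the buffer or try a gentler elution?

Add a protein carrying an AviTag to that reaction and look for biotin at that protein's size. Pick one that is not already biotinylated and runs far from 37 kDa, and set up a second tube without enzyme. An enzyme-dependent substrate band means your preparation is catalytically active.

Your present lane would look empty with either good or dead enzyme. Unlike BioID and TurboID, free AirID does not detectably label itself. It may lack accessible lysines, although the reason is unsettled and the limited evidence leaves room for trace labelling.

The AviTag test only proves ligase activity. To check proximity labelling, mix an AirID–p53 fusion with MDM2 for an hour at 26 °C, then add 500 nM biotin, with ATP present, for three hours. MDM2 should be labelled well above what you get with free AirID or with a non-binding protein in its place. The fusion can pick up biotin too.

I would revisit the purification only if the substrate stays blank with fresh biotin and ATP.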